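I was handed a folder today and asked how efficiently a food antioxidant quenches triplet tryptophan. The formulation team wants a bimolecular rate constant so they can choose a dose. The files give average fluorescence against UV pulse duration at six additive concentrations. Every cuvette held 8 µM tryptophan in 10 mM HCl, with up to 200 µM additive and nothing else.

I need the slope of triplet decay rate against additive concentration, so each rate has to be trustworthy. Plain HCl worries me. Without buffer, tryptophan brightens over about 0.5–10 µs, apparently because excitation shifts its protonation and equilibrium returns slowly. That overlaps the triplet relaxation, and fitting these files as simple decays would carry the distortion into the recommended dose.

I'll request fresh samples with 40 mM HEPES, titrated back to pH 2. HEPES is there to hasten proton exchange, so its usual buffering range doesn't matter. First I'll step from zero to 40 mM at maximum irradiance and check that the curves converge. Merely losing the upturn isn't enough, because some rise could remain inside a decay.

Then I'll record deoxygenated samples at several irradiances and fit them globally, including radical and slower dark states. Each triplet amplitude A and relaxation rate λ gives kt = λ(1 − A). Finally, I'll fit kt = k₀ + kq[additive] and report kq, provided the change exceeds my fitting uncertainty.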